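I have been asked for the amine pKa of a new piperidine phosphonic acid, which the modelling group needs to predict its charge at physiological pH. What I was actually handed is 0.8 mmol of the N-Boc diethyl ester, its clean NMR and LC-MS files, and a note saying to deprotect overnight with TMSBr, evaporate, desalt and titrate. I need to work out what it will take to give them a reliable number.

My titration will only be meaningful if the nitrogen is still a secondary amine. Ester cleavage makes ethyl bromide in the same flask where Boc comes off, and I cannot count on room temperature or protonation to prevent alkylation. Any tertiary amine formed would probably survive desalting and blend into my curve.

I will therefore trap the bromide as it forms, using 3-mercaptopropyl silica with triethylamine. That pairing has little precedent, so I will start with a tenth of the material. It gets four equivalents each of thiol and base in dry acetonitrile under nitrogen, then eight of TMSBr dropwise on ice. I will stir at ambient temperature until LC-MS shows completion, filter, evaporate and give the residue an hour in aqueous methanol, washing the silica with that too.

Thorough ion exchange matters twice, because triethylammonium would both titrate near my amine and resemble N-ethyl in the NMR. I will scale up and measure the pKa once the desalted sample lacks both the M+28 ion and an ethyl quartet around 3.2 ppm.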